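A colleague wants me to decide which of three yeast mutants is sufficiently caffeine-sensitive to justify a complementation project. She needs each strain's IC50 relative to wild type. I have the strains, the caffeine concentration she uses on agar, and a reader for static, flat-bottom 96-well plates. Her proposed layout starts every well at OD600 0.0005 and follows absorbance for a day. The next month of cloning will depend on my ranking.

Each IC50 will inherit the errors in the ODs beneath it, so the inoculum comes first. At 0.0005, settled yeast are likely to form separate microcolonies. The reader sees only a portion of them, and replicates can disagree even when founder counts are nearly equal. A misleading untreated control would then distort a strain's whole normalized series. I need lawns before I fit anything.

1. I will pilot log-phase cells at 0.003, 0.01 and 0.03, based on spectrophotometer readings, with at least four 200 µL wells each. I will take the lowest density giving uniform lawns and overlapping curves. I expect about 0.01, but that guideline is not established across readers.
2. I will prepare ten twofold caffeine dilutions, with the highest final concentration twice her agar dose, plus untreated controls and blanks.
3. In replicate wells, I will combine 100 µL of double-strength caffeine with 100 µL of double-strength cells, meaning OD600 0.02 for a final 0.01. Three to six gentle pipette strokes will mix them.
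4. I will read every 20 minutes without shaking, which can clump cells.
5. After about a day I will inspect the floors, including treated wells that grew. Colonies mean repeating with more cells, mounds with more volume or fewer reads, and hollow centers with gentler, fuller mixing. I will exclude these before suspecting evaporation or dispensing.
6. I will take all ODs from the time untreated wild type leaves exponential growth, usually 16–20 hours, subtract blanks, and divide by each strain's own untreated value. Fitting rates could conceal differences because strongly inhibited wells give no usable rate.
7. I will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is normalized OD, x is log10 concentration and H is the slope.

Finally, I will rank the mutant-to-wild-type IC50 ratios with their uncertainties, noting that a one-day assay can overlook slight resistance.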